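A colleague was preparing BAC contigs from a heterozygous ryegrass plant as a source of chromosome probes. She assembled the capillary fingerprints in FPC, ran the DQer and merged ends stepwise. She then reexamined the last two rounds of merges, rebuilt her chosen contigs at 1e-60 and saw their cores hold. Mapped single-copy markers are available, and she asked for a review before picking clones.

Most people would likewise check weak merges and tighten the cutoff. Both can miss chimeras formed in the initial build, whose strong band sharing also defeats the DQer. She should rank contigs by questionable (Q) clones over total clones and test markers along those above about 20% first. Only anchors justify splitting, for example two or more clones on each of two chromosomes. Because the ranking has not worked equally well everywhere, she should also test random low-Q contigs and see whether they prove chimeric less often.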